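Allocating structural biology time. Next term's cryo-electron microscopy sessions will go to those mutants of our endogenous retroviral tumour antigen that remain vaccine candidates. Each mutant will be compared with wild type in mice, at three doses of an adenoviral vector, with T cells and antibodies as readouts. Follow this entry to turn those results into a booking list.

The usual shortlist omits mutants that match wild type, which risks losing a better antigen. In mice, a HERV-K envelope mutant that ties across adenoviral doses can induce stronger responses as mRNA or adjuvanted protein.

1. Keep tied mutants listed, since a tie leaves other antigens unresolved too.
2. Prime and boost about ten mice per construct, including wild type, with 1.5 µg of intramuscular mRNA in lipid nanoparticles, to expose hidden differences.
3. Compare T cells and antibodies between mRNA groups only, because adenoviral responses run higher.
4. Book sessions for mutants that win in either format.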